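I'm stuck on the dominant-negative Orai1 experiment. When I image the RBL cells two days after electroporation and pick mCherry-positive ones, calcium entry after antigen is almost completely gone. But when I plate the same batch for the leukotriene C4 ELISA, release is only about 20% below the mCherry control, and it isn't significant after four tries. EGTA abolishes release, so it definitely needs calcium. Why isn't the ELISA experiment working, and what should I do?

Most likely, too few cells are transfected. Imaging selects the expressing cells, whereas the ELISA averages the whole well. If 25% express the construct, even a complete block lowers release by only about 25%.

Check the mCherry-positive fraction of live cells by flow on assay day. Around 20 to 30% would explain your result. If most are positive, image the dim cells too, since they may express too little to block the channel.

I'd enrich the cells before running another ELISA:

- If both plasmids carry mammalian neomycin resistance, electroporate at least twice as many cells and give both groups 0.6 mg/mL G418 from 24 to 48 hours. In RBL cells, one day can remove most untransfected cells. Recheck by flow, since purity may fall short when few start positive.
- Otherwise, or if enrichment is poor, sort mCherry-positive cells from both groups at 24 hours, choosing a brightness that blocks calcium entry.
- Wash, plate equal numbers of viable cells, around 50,000 per well in a 96-well plate, and let them recover overnight with IgE.
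- Stimulate for 15 to 30 minutes, including unstimulated and EGTA wells.

If neither method suits, cotransfect truncated CD4 and enrich with magnetic beads, or fall back on lentiviral transduction.

Alongside, pretreat control cells with a CRAC channel inhibitor, such as 10 µM Synta66. EGTA shows that release needs external calcium, while the inhibitor tests the route of entry and shows roughly how much suppression to expect from your enriched cells.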